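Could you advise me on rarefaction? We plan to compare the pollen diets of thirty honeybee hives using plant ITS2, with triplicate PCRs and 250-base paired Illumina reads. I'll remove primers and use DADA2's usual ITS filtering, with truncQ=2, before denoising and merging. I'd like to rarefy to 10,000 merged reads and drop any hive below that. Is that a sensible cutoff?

Before choosing a number, look at how a hive could fall below it. Your depth is whatever remains after processing, and when recovery differs among the things being compared, the remainder is skewed as well as small. Stained bacterial films are a good example: treated films can release less of their dye into ethanol than controls do, so measuring only the liquid hides an increase.

Your unmerged and rejected reads are the dye still on the glass. If they come mainly from one plant, you would underestimate it everywhere, and then drop the very hives that depend on it most. Rarefying cannot repair that.

In certain fungi, ITS2 read quality crashes partway along, so DADA2 can lose even the commonest genus unless each read's bad tail is cut off first. I don't know whether any of your plants do this, but it is cheap to check. Inspect quality plots for each hive, then process everything twice, once with paired-end Trimmomatic SLIDINGWINDOW:5:20 ahead of filtering. Compare genus counts and the fraction of raw pairs merged. An affected plant should gain reads. Long amplicons may instead lose their overlap, in which case try forward reads alone. Set your cutoff from the depths you get once those losses are explained.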